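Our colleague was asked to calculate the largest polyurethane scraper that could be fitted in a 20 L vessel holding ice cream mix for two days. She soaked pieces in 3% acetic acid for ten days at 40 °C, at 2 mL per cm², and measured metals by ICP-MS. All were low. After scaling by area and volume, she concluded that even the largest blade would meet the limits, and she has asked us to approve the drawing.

The scaling is sound, but the concentrations going into it cannot support a blade size. Ice cream mix is a dairy food, and an elastomer that gives up almost nothing to acid may release much more lead or nickel into 50% ethanol, the usual dairy simulant. If lead were a hundred times higher, the area allowed by lead would be a hundred times smaller. No conversion factor can repair her figures, because the effect depends on the formulation.

Before approval, she should do the following.

1. Expose fresh replicates to 50% ethanol under the same conditions, with their own blanks and quantification limits.
2. Take the higher of the acid and ethanol concentrations for every element. Acid will probably still govern zinc and aluminium.
3. Calculate maximum area = (limit ÷ higher concentration) × 0.5 cm²/mL × 20,000 mL for a full vessel, and adopt the smallest area across the elements.

How closely ethanol mimics dairy foods for elastomers is unsettled. If the calculation excludes the preferred blade, she should confirm the release in the mix itself.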